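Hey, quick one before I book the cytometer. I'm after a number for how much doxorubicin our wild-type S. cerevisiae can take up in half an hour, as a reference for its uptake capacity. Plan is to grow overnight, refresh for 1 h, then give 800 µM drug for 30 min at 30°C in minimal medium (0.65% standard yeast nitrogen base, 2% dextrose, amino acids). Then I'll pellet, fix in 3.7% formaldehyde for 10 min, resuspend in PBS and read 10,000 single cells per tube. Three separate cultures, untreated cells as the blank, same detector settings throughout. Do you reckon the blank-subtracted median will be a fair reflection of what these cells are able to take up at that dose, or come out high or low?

I'm thinking about where this assay comes from: mammalian cells near pH 7.4, where enough doxorubicin is uncharged to diffuse in. Its amine has a pKa around 8.2, so in yeast minimal medium, at roughly pH 5, it is almost entirely cationic. Entry then depends much more on transporters and on access to a negatively charged cell surface.

That makes me look at the medium. Standard nitrogen base supplies roughly 75 mM ammonium, plus millimolar potassium and magnesium and some calcium. Together these far outnumber 0.8 mM drug, and they can screen surface charge and compete with cation uptake. I'd expect a substantial suppression, which an untreated blank can't correct.

I also wonder about the readout. DNA binding quenches doxorubicin, while drug stuck to the wall adds signal, especially without a wash. That background could make up much of a weak reading, but it wouldn't represent uptake.

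I expect your median to come out low relative to what these cells can take up, possibly close to the blank. Before booking a full run, compare standard medium with roughly tenfold-diluted nitrogen base, keeping glucose and pH matched. Wash before fixing, include an ice-cold drug control, and check by microscopy that the signal is intracellular.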